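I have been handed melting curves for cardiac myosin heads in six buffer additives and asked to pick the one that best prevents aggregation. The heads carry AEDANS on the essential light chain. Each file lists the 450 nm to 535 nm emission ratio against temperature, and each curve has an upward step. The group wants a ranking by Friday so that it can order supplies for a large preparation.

Ranking these midpoints only answers the question if the step reports aggregation. A rising ratio means bluer emission, which I could mistake for burial in aggregates. But AEDANS can be a few nanometres bluer on a free light chain than on a bound one. I might really be ranking how well the additives delay release as the regulatory domain melts.

My first job is therefore to get free labelled chain and compare its unheated spectrum with the complex's in each buffer, exciting at 365 nm. Evidence for the direction is limited, so I need it for our labelling site. I will also heat the free chain at the original ramp rate. If it starts bluer and has no step, I will provisionally label the midpoints as release. If the spectra match, release alone cannot explain them.

I can then add an equal mass of αB-crystallin. If turbidity is delayed while the dye step stays put, the step is not tracking aggregation. For Friday's order, I will rank the additives by turbidity measured without the chaperone.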